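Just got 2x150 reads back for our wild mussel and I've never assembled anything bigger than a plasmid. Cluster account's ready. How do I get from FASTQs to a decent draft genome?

Expect a fragmented draft, useful for finding genes, because mussels are repetitive and very heterozygous.

1. Trim with fastp and check with FastQC.
2. Run KMC (k=21) and GenomeScope for size, heterozygosity and coverage. You want about 50x, or 80 Gb for a 1.6 Gb Mytilus.
3. Assemble one individual with MEGAHIT first, requesting roughly 32 cores, 250 GB and two days. Then try Platanus-allee, which handles heterozygosity better but needs more resources. Try neighbouring k-mer settings, as small changes can shatter an assembly.
4. Collapse duplicate haplotypes and scaffold with Redundans.
5. Screen out contaminants with FCS-GX or BlobToolKit.
6. Compare assemblies with QUAST and BUSCO's Mollusca set. An N50 of a few kb is normal, but map the reads back and call SNPs. Greater length with lower depth and heterozygosity than step 2 predicts suggests alleles assembled separately, inflating gene counts.

Test your scripts on a million read pairs first. Keep tissue at -80°C, since a contiguous genome will need about 30x PacBio HiFi with hifiasm.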